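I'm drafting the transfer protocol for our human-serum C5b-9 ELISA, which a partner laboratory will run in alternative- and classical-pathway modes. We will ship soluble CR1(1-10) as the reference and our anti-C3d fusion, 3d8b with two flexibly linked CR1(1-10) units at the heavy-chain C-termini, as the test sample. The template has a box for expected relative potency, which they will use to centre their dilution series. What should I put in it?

You have one box for two pathways. In human serum, fusions like yours show roughly 6 to 12 times the monomer's molar potency in the alternative pathway, so entering two falls well short. That large gain doesn't carry into the classical pathway, although inhibition there stays potent.

Before shipping, titrate both proteins in each mode, using intact-protein molarity and identical serum conditions within each mode. Compare monomer IC50 divided by fusion IC50 between modes. The quoted range shouldn't become a transfer pass mark. If the ratios differ, start by trying two boxes, each holding its own mode's ratio.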